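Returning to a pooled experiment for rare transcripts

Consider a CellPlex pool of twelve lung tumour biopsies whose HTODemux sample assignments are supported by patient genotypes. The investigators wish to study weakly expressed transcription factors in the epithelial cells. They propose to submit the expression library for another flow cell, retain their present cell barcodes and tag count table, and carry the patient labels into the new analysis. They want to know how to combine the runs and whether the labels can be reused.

The labels can be reused. Additional sequencing threatens assignments in this kind of material when it deepens the tag library. Past an optimal tag depth, HTODemux and GMM-Demux classify a growing share of single cells as doublets, and those cells are then needlessly discarded.

Investigators contemplating more tag reads should therefore first compare their caller with demux_tags or deMULTIplex2 on the same barcodes, using 1%, 10%, 50% and 100% of the reads in hand. A doublet fraction that rises persistently under one caller while settling under the other argues for a switch. The replacement is then checked for missed doublets and excess unassigned cells, against genotypes where possible.

In the present design, only the expression library returns to the sequencer. The caller's input is a table of tag counts by cell barcode, and no entry in that table changes. The earlier validation thus applies in full, and the ordinary procedure is appropriate.

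1. Save the barcode list, tag table and HTODemux calls, so that reprocessing cannot overwrite them.

2. Confirm that the expression library is not already close to saturation, since further reads help only if unseen molecules remain.

3. Sequence that library with the same read structure as before.

4. Process the old and new expression reads together against the same reference. This lets reads from one molecule collapse to a single count, whereas adding two finished matrices would count some molecules twice.

5. Restrict the new matrix to the saved barcodes. Deeper expression data can bring additional droplets above the cell-calling threshold, and those lie outside the validated set.

6. Attach the labels by barcode, and exclude the same doublets and unassigned cells as before.

The investigators should order the expression run and analyse their transcription factors with the existing HTODemux assignments.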